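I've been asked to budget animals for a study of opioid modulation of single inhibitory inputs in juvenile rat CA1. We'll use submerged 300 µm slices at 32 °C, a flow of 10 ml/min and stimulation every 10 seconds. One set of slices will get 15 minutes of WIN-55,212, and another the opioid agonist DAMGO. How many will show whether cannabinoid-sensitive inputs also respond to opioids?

Before counting, I notice that two properties of one object are being measured on different objects, presumably because the labelling step is thought irreversible. But persistence can depend on exposure. A greasy compound probably builds up in tissue over time, and merely assigning a label may take very little time.

WIN is my label. With separate slices I'd get two response rates, and no number of rats would tell me which inputs answer to both drugs.

So I'll budget for both tests on each input, because a brief WIN pulse can wash out under our conditions. After a 5-minute baseline, I'll give 1 µM for 2 minutes and stop, expecting sensitive inputs to lose about 40%, with wide scatter. I'll average those sweeps, failures included, against equally long baseline windows. Then comes about 5 minutes of plain wash, with no antagonist, and DAMGO only once the amplitude is stably back. Published support is slim, so I'll set animal numbers from the fraction of our first recordings that are sensitive and recover.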